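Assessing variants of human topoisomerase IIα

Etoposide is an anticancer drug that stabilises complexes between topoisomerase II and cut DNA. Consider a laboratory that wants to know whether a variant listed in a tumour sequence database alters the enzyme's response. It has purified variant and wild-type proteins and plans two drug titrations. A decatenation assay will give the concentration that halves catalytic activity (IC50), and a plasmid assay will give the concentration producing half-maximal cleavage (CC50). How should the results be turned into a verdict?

Measure the height of each cleavage curve, above its own drug-free baseline, as a percentage of the DNA put into the reaction. A CC50 contains none of this information. It marks the halfway point to an enzyme's own maximum, whether that maximum is large or tiny. An IC50 describes inhibition of catalysis and cannot stand in for the amount of breakage.

The consequence is known in purified E. coli gyrase, where a variant resistant to gepotidacin shows no rise in either fitted midpoint but loses most of its maximal drug-induced cleavage. Whether human enzymes behave this way with etoposide is not established. The same gels supply the curve heights, however, so include them here.

1. Use equal concentrations of the two proteins under cleavage conditions suited to the human enzyme. Include a drug-free reaction for each, and increase the drug until cleavage levels off.
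2. Quantify the products appropriate to the poison. Etoposide produces both nicked and linear plasmid, so record each.
3. Calculate percentage cleavage as 100 × cleaved DNA ÷ input DNA. Do not scale a curve to its own maximum.
4. For each enzyme, subtract drug-free cleavage from cleavage at saturation. The difference is its net plateau.
5. Report both enzymes' net plateaus together with IC50 and CC50. A midpoint fitted to an almost flat curve is poorly constrained, so a low value does not demonstrate hypersensitivity.

A less active preparation could contribute to a low plateau. One sensible extra control is to match the proteins for drug-free catalytic activity and compare net cleavage again at saturating drug. A difference that persists argues against a merely weak preparation.

A clearly raised IC50 is enough to flag the variant. When the midpoints look normal, treat a collapsed plateau as evidence of enzyme resistance, and give a verdict of sensitive only if the plateau is largely retained too.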